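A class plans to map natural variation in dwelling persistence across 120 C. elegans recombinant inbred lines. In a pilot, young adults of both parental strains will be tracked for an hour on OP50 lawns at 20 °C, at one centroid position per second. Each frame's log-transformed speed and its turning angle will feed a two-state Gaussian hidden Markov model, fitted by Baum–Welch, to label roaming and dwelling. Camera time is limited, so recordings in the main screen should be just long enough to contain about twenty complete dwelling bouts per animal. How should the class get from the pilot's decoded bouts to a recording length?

The tempting calculation is to add the mean decoded dwelling and roaming durations and multiply by twenty. I need whole cycles, so that arithmetic is right, but it depends on decoded bouts being real behavioural bouts.

Roaming and dwelling last from tens of seconds to many minutes, whereas the model sees single seconds and treats them as independent given the state. A dwelling worm pauses, creeps and reverses in runs of several seconds, and a roaming worm also hesitates. When the centroid barely moves, tracking jitter dominates the turning angle, and taking logs stretches out the near-zero speeds. I can easily see the two Gaussians settling on still versus moving, or switching at every brief shuffle. High self-transition probabilities would resist this, but Baum–Welch learns them from those same fluctuations, so I cannot count on that protection.

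The error would be costly. If, for illustration, real cycles lasted eight minutes and decoded ones thirty seconds, the class would record for ten minutes when it needed 160. The screen would still appear to deliver twenty bouts per animal, while mapping something closer to pause length. More pilot animals would only make the wrong estimate more precise.

The hour limit matters too, since averaging only completed bouts favours short ones. Dividing total tracked time by the number of dwelling-to-roaming transitions largely avoids that, provided the transitions are real.

I think fragmentation is too likely for the frame-level bouts to set the recording length. I would refit using speed and turning averaged over roughly ten-second windows, and confirm against a few hand-scored videos from each parent that the switches mark sustained changes in behaviour. Then I would calculate tracked time per transition for each parent and record for about twenty-one times the larger value, the extra cycle allowing for truncated ends. That may well come to hours, in which case the class will need to reconsider the twenty-bout target.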